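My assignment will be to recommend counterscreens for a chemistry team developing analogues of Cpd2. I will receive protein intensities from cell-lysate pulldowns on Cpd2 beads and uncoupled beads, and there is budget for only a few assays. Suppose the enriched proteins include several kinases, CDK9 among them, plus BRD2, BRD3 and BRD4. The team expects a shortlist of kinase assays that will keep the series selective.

My shortlist depends on which proteins touch the compound. If I write off the BET proteins as CDK9's companions, the team could optimize kinase selectivity while carrying bromodomain activity through the whole series.

There is a precedent: LY294002 binds BRD4's first bromodomain, and so does its PI3K-inactive analogue. Losing kinase activity therefore needn't remove BET binding. Cpd2 beads also enrich the trio, though with less certainty, and the mechanism is open. Other complexes or chromatin could bring them along. Failing to spot an acetyl-lysine mimic in Cpd2 wouldn't settle the matter.

Before committing the budget, I'll request four pulldowns from one lysate: uncoupled beads, and Cpd2 beads with vehicle, saturating I-BET151 or MgATP. I need blots for BRD4, BRD3 and CDK9. If the BET proteins exceed background, leave with I-BET151 while CDK9 stays, and stay while MgATP clears CDK9, a bromodomain assay earns its place. If BRD4 resists I-BET151 and follows CDK9 off under a selective CDK9 inhibitor, I'll treat it as a passenger.

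My draft will call all three putative direct binders and reserve one slot for a BET assay.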